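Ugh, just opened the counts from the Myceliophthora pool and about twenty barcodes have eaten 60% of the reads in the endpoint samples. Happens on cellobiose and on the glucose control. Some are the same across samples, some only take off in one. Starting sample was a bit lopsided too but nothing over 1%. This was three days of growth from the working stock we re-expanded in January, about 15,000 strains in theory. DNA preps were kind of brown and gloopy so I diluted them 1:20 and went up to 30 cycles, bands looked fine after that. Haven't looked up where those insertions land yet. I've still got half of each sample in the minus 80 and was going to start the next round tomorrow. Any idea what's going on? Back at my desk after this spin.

My best bet is a PCR bottleneck, plus some real takeover. Brown, gloopy preps suggest pigment and polysaccharide carryover, and diluting 1:20 may have left few amplifiable genomes. Thirty cycles can turn those into a good band with badly skewed counts. That fits the barcodes appearing in just one sample. The recurring ones more likely germinate or grow faster on either sugar, perhaps with a head start from January's expansion. A third possibility is that a few clumps or spontaneous mutants dominated individual flasks, or the portions you extracted.

I'd hold tomorrow's round. Today, check whether the recurring winners were already high at the start, and look up their insertions. Independent hits in one gene support selection, whereas a lone winner among ordinary insertions in that gene suggests a secondary mutation. Also measure the DNA by Qubit, since absorbance is unreliable with these preps. One nanogram is only about 24,000 genomes, fewer than two per strain.

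Then grind two or three frozen halves thoroughly and extract part of each using high-salt CTAB with PVP, followed by a column cleanup. Sequence duplicate, separately indexed PCRs using 100 to 200 ng and about 25 cycles, alongside duplicates of the old dilutions, the starting sample and a water control. If the old duplicates disagree and the clean ones even out, it was PCR, and re-extracting everything may rescue this experiment. If the same winners persist, they really took over the culture. If duplicates agree but the halves differ, you sampled clumps and need to homogenize whole cultures.

For real takeover, return to the earliest stock, inoculate at least 15 million filtered, viable spores per flask, and harvest after about five to seven doublings. Should the same strains still dominate, sequence deeper and exclude them before normalizing, provided the remaining counts agree between replicates.

If replicates still disagree and you're harvesting mycelium from liquid, chance differences between germlings may be dominating the biomass. Provided your strains are homokaryotic and sporulate on both sugars, try growing on agar and harvesting the new conidia, with glucose plates to filter out general sporulation defects. The benefit is uncertain in Myceliophthora, so check replicate agreement in a pilot.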